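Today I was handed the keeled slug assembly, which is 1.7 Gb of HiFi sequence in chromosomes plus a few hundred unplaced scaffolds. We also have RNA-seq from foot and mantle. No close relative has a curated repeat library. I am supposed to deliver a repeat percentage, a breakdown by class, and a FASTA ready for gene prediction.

Most people would run RepeatModeler and RepeatMasker and copy out the total. I'll begin there, with LTR discovery enabled and curated Dfam mollusc families added. But discovery is aimed at interspersed elements, and RepeatMasker's tandem search at short units. Long satellites could slip past both, and I could overlook a quarter of the assembly without the total seeming odd.

So the essential job is a separate tandem search. I'll hardmask interspersed repeats in a working copy to keep from counting them twice, then run Tandem Repeats Finder in parallel by scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. On one chromosome I'll raise the maximum period to 2000, adopting that if it covers appreciably more.

One array often appears at several periods, so I must convert the hits to zero-based BED and merge them. My total will be the length of their union with the RepeatMasker intervals over the assembly length, with the extra tandem bases listed separately. That union also goes into `bedtools maskfasta -soft` on the original assembly for gene prediction.

For classes, I want a second opinion from HiTE, which favors intact elements. Even if the interspersed totals agree, the LINE shares may not, so I'll report ranges. Any best-guess TEclass labels on unknown families get marked provisional, as they can inflate a class.

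Then I'll look for leftover periodicity in self dot plots of unmasked sequence. I'll plot tandem and interspersed density separately, watching chromosome ends, where arrays can exceed 100 kb. Unplaced scaffolds need their own summary because they may be mostly repeats. Long ones with hardly any could be bacterial, so I'll check taxonomy before they enter the denominator. The added mask should largely spare coding exons supported by our RNA-seq.

I shouldn't promise a big increase, since the evidence is narrow and this slug could be tandem-poor. Any benefit to gene prediction accuracy is also unmeasured.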